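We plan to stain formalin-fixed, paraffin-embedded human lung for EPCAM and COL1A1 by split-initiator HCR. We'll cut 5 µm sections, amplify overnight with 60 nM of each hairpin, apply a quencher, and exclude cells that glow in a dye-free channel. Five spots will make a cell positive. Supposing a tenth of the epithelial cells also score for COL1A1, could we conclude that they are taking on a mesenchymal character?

Most people would ask about lung autofluorescence, but your quencher and dye-free channel already address that. I would ask about the step where a signal-building reagent sits on the specimen, in excess, for many hours. Under those conditions even a slight tendency to act without a target can add up to visible signal, and because that signal carries the real dye, it passes for the real thing.

Your hairpins are such a reagent. Overnight at 60 nM they can give nonspecific signal in paraffin sections, probably by sticking to tissue or polymerizing without an initiator. An epithelial cell with no COL1A1 RNA could then collect five spots, and you would report a change of cell state that never took place. You couldn't yet say how much of your tenth was real.

Tune the hairpin concentration as well as the time. A shorter incubation would dim true spots, which you can ill afford in lung, so keep 12 to 16 hours and try 6 nM of each hairpin. For two targets, that is 1 µL of each of the four 3 µM stocks in 496 µL of amplification buffer. This reportedly lowers nonspecific signal while leaving spots good enough to classify cells, though the evidence comes from one laboratory. Compare 6, 20 and 60 nM on adjacent sections, each with a no-probe control, and take the lowest that still detects known positive cells. Pursue the double positives only if they persist there, well above the control.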